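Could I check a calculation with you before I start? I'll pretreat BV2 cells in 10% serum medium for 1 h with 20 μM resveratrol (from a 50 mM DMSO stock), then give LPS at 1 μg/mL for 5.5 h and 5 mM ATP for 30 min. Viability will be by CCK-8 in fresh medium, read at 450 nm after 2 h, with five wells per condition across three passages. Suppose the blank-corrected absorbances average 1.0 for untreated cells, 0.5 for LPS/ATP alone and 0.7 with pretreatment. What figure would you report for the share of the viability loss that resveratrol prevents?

I start from what CCK-8 measures, which is reduction of WST-8 by cellular metabolism, so absorbance reflects both the number of living cells and their activity. LPS/ATP lowers it by 0.5, and pretreatment restores 0.2 of that. If resveratrol did nothing, I would expect the pretreated wells to stay near 0.5.

Could the solvent supply that 0.2? Diluting 50 mM to 20 μM is a 2,500-fold dilution, leaving 0.04% DMSO. It would have to raise the stimulated cells' signal by 40%, whereas appreciable effects on viability or inflammatory responses generally need several to many times that concentration. I would match DMSO across the wells, but I don't see it as a credible explanation for this difference, or as likely to hide much protection.

I also wonder whether resveratrol could generate signal without saving cells. Polyphenols can reduce tetrazolium dyes, but changing to fresh medium removes nearly all the free compound before the read. Extra growth is no better an explanation, since a 40% gain in cell number within seven hours would be a lot, and resveratrol tends to slow proliferation. A modest change in metabolism per cell is possible, which is why I would name the assay alongside the result. A resveratrol-only group would show any large effect of that kind.

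I would report that resveratrol prevents 40% of the viability loss measured by CCK-8, calculated as (0.7 − 0.5)/(1.0 − 0.5). Equivalently, viability rises from 50% to 70% of the untreated control, a gain of 20 percentage points. I would calculate the fraction within each passage and give the mean and spread of those three values.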